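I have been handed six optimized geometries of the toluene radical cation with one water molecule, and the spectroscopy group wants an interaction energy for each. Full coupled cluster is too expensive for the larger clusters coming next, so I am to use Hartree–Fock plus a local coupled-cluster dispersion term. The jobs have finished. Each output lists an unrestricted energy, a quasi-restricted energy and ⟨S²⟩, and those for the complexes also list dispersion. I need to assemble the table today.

This is open-shell HFLD, and only its dispersion step needs quasi-restricted orbitals (QROs). Using QRO energies throughout would look tidy, but for aromatic radical cations with water it tends to cost several tenths of a kcal/mol in accuracy. I will therefore compute E_UHF(complex) − ΣE_UHF(fragments) from the counterpoise-corrected unrestricted energies and add the QRO dispersion. UHF's poor showing in MP2 does not carry over here. I will read ⟨S²⟩ for each complex and cation, and try restricted reference energies only if it strays far from 0.75, taking 0.2 as a rough warning.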